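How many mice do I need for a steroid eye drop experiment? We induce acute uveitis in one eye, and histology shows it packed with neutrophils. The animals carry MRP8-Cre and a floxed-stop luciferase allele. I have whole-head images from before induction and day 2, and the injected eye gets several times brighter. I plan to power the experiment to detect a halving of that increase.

Fold change from baseline is the customary input, but it includes any brightening of the whole head. Background is high and shifts between sessions, so you could be powering for a change unrelated to uveitis.

First recalculate each session as D = (injected eye flux − other eye flux) / flux from fur on top of the head. With MRP8-Cre, also called S100A8-Cre, D may stay near zero despite abundant neutrophils. In that case there is no dependable signal for your steroid to halve.

I would plan around LysM-Cre, which is likelier to give contrast in living mice. Support for that preference is limited, so run a pilot with disease confirmed by optical coherence tomography. Require D to rise above baseline and sham values and to track flow cytometry.

Then use the pilot's between-mouse standard deviation of D, s, and the reduction you want to detect, Δ. About 16s²/Δ² mice per group gives 80% power at a two-sided 5% level. Halving D need not mean halving neutrophils, because the signal is uncalibrated and includes other myeloid cells.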